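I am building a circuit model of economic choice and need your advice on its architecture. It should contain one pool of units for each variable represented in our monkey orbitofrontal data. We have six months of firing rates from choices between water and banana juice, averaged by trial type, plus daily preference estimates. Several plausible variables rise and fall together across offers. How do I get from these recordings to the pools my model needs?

Treat the number of pools and their identities as separate decisions. First, add regression variables until the next explains less than an additional 5% of responses. Second, cluster the normalised responses. Third, compare subsets of your chosen size, keeping the one whose nearest-variable assignments agree best with the clusters by adjusted mutual information.

Letting that score choose the size too could omit perhaps half your pools, since covarying signals and months of preference drift probably blend distinct clusters. That proportion is uncertain, so check it on simulated recordings with known pools.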